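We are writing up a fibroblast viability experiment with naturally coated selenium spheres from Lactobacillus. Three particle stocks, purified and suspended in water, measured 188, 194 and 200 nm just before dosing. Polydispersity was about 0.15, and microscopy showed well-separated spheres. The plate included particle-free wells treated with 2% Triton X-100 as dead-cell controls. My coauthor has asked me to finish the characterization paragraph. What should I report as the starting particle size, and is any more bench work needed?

A hurried verdict that Triton had compromised your sizing would throw away sound data. That concern applies when detergent contacts the particles. Then 2% Triton can cause more aggregation than boiling 10% SDS, although it removes less of the lipid-rich coating. SDS itself gives anything from no significant size change to progressive growth, for unknown reasons. Evidence across labs is mixed, so if you ever use either as a wash, check coating composition and aggregation separately.

Your Triton went only into wells without particles, so ordinary reporting is correct.

1. Treat each independently prepared stock as one replicate.
2. Report a hydrodynamic diameter of 194 ± 6 nm, identifying this as the mean and standard deviation of three stocks.
3. Give the polydispersity and measurement temperature, and include a representative micrograph.
4. State that sizing was done in water immediately before dosing, so readers do not take it as the size in culture medium.

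Describe the Triton control with the viability methods. The starting size requires no more bench work.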